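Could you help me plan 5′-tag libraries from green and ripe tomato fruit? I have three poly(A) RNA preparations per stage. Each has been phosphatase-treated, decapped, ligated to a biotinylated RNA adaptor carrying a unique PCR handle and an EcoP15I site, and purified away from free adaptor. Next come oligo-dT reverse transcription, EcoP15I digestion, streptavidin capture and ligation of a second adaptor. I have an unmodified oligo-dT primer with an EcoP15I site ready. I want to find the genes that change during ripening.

Your unmodified primer is suitable. Primer-derived byproducts are a concern in libraries made by template switching, where adding 5′ biotin-TEG to the oligo-dT primer suppresses them. The proposed, untested explanation is that reverse transcriptase copies the primer and then switches onto the switching oligo, giving a product with both biotin and a PCR handle. Your handle is already ligated to the RNA, and your reaction contains no switching oligo, so proceed as usual.

1. Check RNA integrity, and reverse-transcribe equal amounts of each preparation with the primer you have. Process green and ripe samples together so that batch is not confused with ripening.
2. Hydrolyze the RNA and make double-stranded cDNA with about three PCR cycles. Use a biotinylated primer for the 5′ handle, since the original biotin is lost with the RNA. The opposite primer can stay plain.
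3. Digest with EcoP15I and collect the biotinylated 5′ fragments on streptavidin. Wash away the remaining fragments.
4. Ligate the second adaptor, giving it a degenerate two-base 5′ overhang to pair with the digested ends.
5. Run about twelve PCR cycles between that adaptor and the handle. Excise the gel band corresponding to both adaptors and an insert of around 25 bases.
6. Read from the second adaptor to give the sequencer diverse opening bases. Check a small run for adaptor dimers and mapping rate before committing to full depth.
7. Map the tags. Where they peak outside annotated genes because untranslated regions are missing, extend the gene boundaries without overlapping neighbors on the same strand.
8. Express each gene as its share of all mapped tags times one million, with no adjustment for length. Test for differences between stages using the raw replicate counts.
9. Confirm several ripening responses by qRT-PCR. Rely more on ratios between stages than on absolute levels, particularly where an internal EcoP15I site lies near the tag.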